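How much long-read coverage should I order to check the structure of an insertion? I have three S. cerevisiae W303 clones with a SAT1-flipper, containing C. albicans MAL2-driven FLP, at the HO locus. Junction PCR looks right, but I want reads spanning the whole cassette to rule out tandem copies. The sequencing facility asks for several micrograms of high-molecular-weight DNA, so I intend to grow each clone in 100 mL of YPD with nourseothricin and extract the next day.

About 30- to 50-fold coverage is a reasonable start, provided reads span the insert and both flanks. The larger risk is how you obtain the cells. This cassette supports poor growth of S. cerevisiae in nourseothricin liquid, so your flasks may yield too little DNA. Without selection, leaky FLP expression can remove the cassette or collapse tandem copies, changing the structure you want to read.

Collect the biomass from agar. Streak each clone on YPD with 10 or 75 µg/mL nourseothricin, choosing a level that suppresses the parent but lets the clones grow well. After two to three days at 28–30 °C, patch a colony onto fresh selective plates and grow for one or two more. Add patches until you meet the extraction protocol's cell requirement, then scrape them into water, freezing some cells separately in 15% glycerol.

Before submission, repeat both junction PCRs and use flanking primers to look for the short excised allele. Count any scar-only reads separately, because they can reflect excision within a correctly targeted clone.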